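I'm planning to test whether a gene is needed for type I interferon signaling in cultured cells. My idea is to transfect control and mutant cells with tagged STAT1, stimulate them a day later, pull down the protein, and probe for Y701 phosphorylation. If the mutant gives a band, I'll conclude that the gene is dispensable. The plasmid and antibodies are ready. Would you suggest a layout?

Run a pilot with control, mutant and IFNAR1-knockout cells, each untreated and treated, and read endogenous STAT1 in untransfected cultures if you can. A band on transfected STAT1 won't establish that your gene is dispensable, because high expression can itself lead to Y701 phosphorylation, even without the receptor. Real induction then looks small and defects can disappear. This rests on slim evidence, and the tagged assay works well in some labs, with no established explanation for the difference.

Should you keep the construct, proceed in this order.

1. Test several DNA amounts, aiming for endogenous abundance, and include vector-only and no-DNA cultures. Whether less DNA removes the background is something you must verify.
2. Examine both STAT1 forms separately in the starting lysate. The pull-down cannot remove phosphorylation carried by its own target.
3. Divide each treated phospho-to-total ratio by its untreated counterpart. Interpret the mutant only once controls rise clearly and knockouts remain weak and flat.
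4. Investigate baseline bands. Vector-triggered signal that requires IFNAR1 points to secreted interferon, whereas STAT1-dose-dependent signal in knockouts points to overexpression.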